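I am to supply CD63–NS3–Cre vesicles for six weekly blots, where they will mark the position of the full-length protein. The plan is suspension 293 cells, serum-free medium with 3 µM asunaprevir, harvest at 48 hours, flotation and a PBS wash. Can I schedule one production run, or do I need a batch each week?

This resembles those schemes that block a reaction in culture and wash the blocker away afterwards. They disappoint when the product depends on the reaction restarting, because purified material may never resume it. With this construct, Cre loaded under inhibitor stays almost wholly attached, even after three warm days, for reasons unknown. Anyone wanting soluble Cre should leave the drug out.

My lane, though, is supposed to show full-length protein. Nothing has to restart, and production in 3 µM asunaprevir is the standard way to obtain that band.

So I will keep the drug and make one batch. I will isolate at 4°C, divide it into six single-use aliquots plus spares, and store them at −80°C. Each week's lane should show almost only fusion, roughly 60 kDa above free Cre.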